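The sodium-bicarbonate cotransporter (NBC) inhibitor S0859 also blocks GABA-A responses. In mature cultured hippocampal neurons, 50 µM abolishes spontaneous GABA-A currents, with onset in 2–4 minutes. Glutamatergic currents appear to be spared, though the evidence for that is thin. If your readout depends on GABA-A receptors, as network activity and GABA reversal potentials do, applying S0859 and attributing the change to NBCs can give you the wrong answer.

The block is postsynaptic, since responses to a directly applied agonist are strongly suppressed too. Its molecular target is unknown. The drug may act on the receptors themselves, which would fit the speed and completeness of the block. Alternatively, NBC inhibition might reduce the currents indirectly by shifting pH or anion gradients. Your readout is confounded either way.

The usual controls do not resolve this. A vehicle control or washout can tie an effect to the drug, but cannot tell you whether lost GABA-A signalling was responsible. Nor does showing a pH change help, because transport inhibition and GABA-A block can occur together.

Do not use 50 µM S0859 to probe NBCs through GABA-dependent readouts in mature hippocampal cultures. Whether the block occurs at lower concentrations, in immature neurons or in slices is not established, so check under any other conditions. Record responses to focal isoguvacine, a GABA-A agonist, before and during S0859, using your own preparation, dose and exposure time. Isoguvacine at 30 µM works, with 1 µM tetrodotoxin to stop spiking. If the responses fall, the drug cannot establish a role for NBCs in your readout. If they hold, this confound is unlikely, but NBC involvement still needs independent evidence.

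Genetic deletion is a workable independent approach. Cultured mouse hippocampal neurons lacking the NBCe1 isoform still respond to isoguvacine. Phosphorylation of their chloride transporter KCC2 is altered, but their resting pH and GABA reversal potential (with the chloride importer NKCC1 blocked) resemble wild type. The mice die young, so prepare cultures from embryos and compare with wild-type littermates. Deletion leaves other isoforms in place, so a negative result does not exclude NBCs.

The confound does not apply when the whole preparation lacks GABA-A receptors, or when they are fully blocked throughout. Recording from glia beside active neurons is no exemption, since lost inhibition could affect them indirectly.

Attribute an S0859 effect on a GABA-dependent readout to NBCs only when you have excluded GABA-A block and an independent manipulation agrees. Until then, report that S0859 changed the readout and that loss of GABA-A signalling has not been ruled out.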